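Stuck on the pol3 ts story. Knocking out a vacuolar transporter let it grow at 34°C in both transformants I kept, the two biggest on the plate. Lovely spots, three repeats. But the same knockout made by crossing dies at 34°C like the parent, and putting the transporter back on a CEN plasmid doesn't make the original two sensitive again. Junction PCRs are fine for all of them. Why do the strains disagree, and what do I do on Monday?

Your two transformants very probably carry a second change that suppresses pol3, and the transporter is a bystander. The cross says the deletion isn't sufficient, and the plasmid suggests it isn't necessary. Picking the biggest colonies favours suppressors, whether they arose during transformation or were already in the culture. Three repeats only show that those isolates are stable, and junction PCR says nothing about the rest of the genome.

The main candidates are an extragenic suppressor, a reversion or second-site change within pol3, and an extra copy of chromosome IV, which carries POL3 in budding yeast. Both isolates could share a single event or have arisen separately, since many pol3 alleles raise the mutation rate.

On Monday, freeze both, then cross each to a pol3 ts strain of the opposite mating type with the transporter intact. Sporulate at 23 to 25°C, dissect about 20 tetrads each, and score growth at 34°C against the deletion marker. Every spore inherits a pol3 allele from a ts parent, so 2:2 growth independent of the marker means a single suppressor unlinked to the deletion. If growth follows the marker, suspect a linked mutation or an effect of the cassette on a neighbouring gene, although that is unlikely if your crossed strain has the same cassette.

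Also amplify and sequence the whole pol3 gene from both isolates and the parent, which is your quickest answer on reversion or an intragenic change. If it is unchanged, cross to wild type as well: recovering ts spores confirms that the original allele is still there, masked by something separable.

If you have an antibody, blot Pol3 in both isolates, the parent, the crossed knockout and wild type after about three hours at 34°C, with a loading control. Many ts proteins are unstable, so if the parent loses Pol3 and your two keep it, they may simply have regained enough polymerase. Unchanged levels don't exclude a suppressor.

Meanwhile, remake the knockout from a fresh parental colony at permissive temperature, and test six to eight transformants picked regardless of size. Spot them beside the parent at 25, 30, 32 and 34°C, which will also catch any modest real effect. If they behave like the parent, drop the transporter. Should the suppressor interest you, sequence pooled resistant and sensitive spores, checking read depth for aneuploidy. It could be the better story.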